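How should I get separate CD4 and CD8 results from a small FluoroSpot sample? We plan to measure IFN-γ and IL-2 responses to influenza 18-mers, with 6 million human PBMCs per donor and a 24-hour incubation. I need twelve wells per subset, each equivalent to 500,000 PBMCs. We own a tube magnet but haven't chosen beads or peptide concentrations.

Best answer: With nothing to spare, you'll have to assay the cells you pull out as well as those you leave. Pulling out a population also deprives it of its usual collaborators, so you want to take the one that manages best without them.

In IFN-γ ELISPOT, that is CD8. Attached to Dynabeads, these cells approximately equal CD4-depleted PBMCs, probably because they show peptide to their fellows. CD4 cells treated that way seem to retain only a third of their spots, possibly because they need accessory cells. Choosing anti-CD4 beads could therefore make good helper responses look poor. Whether this extends to FluoroSpot, especially IL-2, needs checking.

Start with anti-CD8 Dynabeads, five to ten per expected CD8 cell. Resuspend the bound and unbound fractions in 1.2 ml each and plate 100 µl per well. Try 3.3 µg/ml per peptide for bound cells and 0.33 µg/ml for unbound cells, as limited evidence suggests the higher dose depresses CD4 counts. Before using study samples, titrate both fractions in known responders, check bead-only wells for fluorescence, and compare bound CD8 cells with CD4-depleted PBMCs for each cytokine.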